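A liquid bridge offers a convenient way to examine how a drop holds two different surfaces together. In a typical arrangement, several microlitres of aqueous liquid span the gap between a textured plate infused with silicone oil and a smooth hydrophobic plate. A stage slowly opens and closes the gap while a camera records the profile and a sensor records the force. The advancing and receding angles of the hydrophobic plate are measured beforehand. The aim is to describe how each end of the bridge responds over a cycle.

Treat the hydrophobic plate as a surface that changes once the bridge forms. Oil can cloak the bridge and reach it, but a plain solid has no texture to retain a lubricating film. Partly wetting oil can instead form a ridge that pins the contact line, so neither dry angles nor a slippery boundary is a safe assumption.

Track angle and radius separately at both ends. Expect the infused end to do nearly all the sliding at almost constant angle. The solid end barely moves. Its angle falls on stretching and rises on compression, covering roughly twice the dry range without advancing or receding plateaus.

Confirm transfer with dyed oil, since the ridge may be invisible. Then cycle a sessile drop's volume on the solid before and after oil arrives. A wider angle range indicates ridge pinning. Calculate forces from the measured angles and the cloaked tension, obtained by pendant drop.

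The ridge explanation rests on indirect evidence from one set of materials. Fast motion, or a solid that sustains an oil film, may behave differently.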